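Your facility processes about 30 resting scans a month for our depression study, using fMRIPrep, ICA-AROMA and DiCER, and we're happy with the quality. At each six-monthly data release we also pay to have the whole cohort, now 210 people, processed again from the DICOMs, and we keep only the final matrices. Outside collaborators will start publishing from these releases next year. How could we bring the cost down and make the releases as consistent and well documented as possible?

I would process each scan once, archive the outputs, and build each release by adding the new scans to that frozen set. You would then pay for about 180 scans per release, or just for assembly if the monthly outputs are reused. It also improves consistency, because ICA-AROMA and parts of fMRIPrep involve randomness, so reprocessing can change existing participants' matrices.

Since only matrices survive, make the next full run your baseline, with pinned containers, fixed seeds (including MELODIC's) and fixed thread counts. Keep the DICOMs, BIDS data, preprocessed and cleaned images, transforms, confounds, ICA mixing matrices and labels, DiCER regressors, regional time series and QC reports. Budget a few gigabytes per scan, which is usually cheaper than recomputing. A new atlas then needs only a quick extraction.

Freezing preserves one arbitrary run. AROMA's randomness can shift even cohort results, and DiCER can amplify it. The spread varies by dataset, so before anyone publishes, budget once for about ten differently seeded runs from the ICA onward, reusing the fMRIPrep outputs. Share these matrices so collaborators can analyse each run separately and report the mean and range.

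Give each release a version number, a DOI and a read-only copy, with checksums, participant and exclusion lists, software settings, a changelog and fMRIPrep's methods text. Ask collaborators to cite the version, and warn them that the baseline will differ somewhat from earlier releases.

Reprocess everyone from scratch only for an important bug fix or methods change. Trial it on 10 to 20 scans first, then issue it as a new major version, keeping the old one available.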